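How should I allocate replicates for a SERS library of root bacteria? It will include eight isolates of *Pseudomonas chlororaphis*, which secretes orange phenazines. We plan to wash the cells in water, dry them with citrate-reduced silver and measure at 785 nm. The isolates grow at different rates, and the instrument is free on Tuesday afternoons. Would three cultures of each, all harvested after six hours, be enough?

Before counting replicates, notice that you will be drying cells that make an exported product, at different stages of their growth. Drying can damage cells and let out material that no wash could reach. The spectrum may then depend on what each cell happened to contain at harvest.

For you, that material could be phenazines. An isolate caught with a large internal pool might look quite unlike a close relative caught earlier. Replicates would faithfully repeat the difference, and the library would record growth stage as identity.

This is only a suspicion for your species. It rests on limited evidence from *P. aeruginosa*, where drying probably releases the normally secreted pyocyanin. In one strain, that pigment dominates washed-cell spectra in late exponential phase, around 6 hours, but is negligible at 3 and 24 hours, despite the older broth's strong colour.

So spend your first sessions on timing. Start each isolate at a fixed density, and sample its own early exponential, late exponential and stationary phases, however orange the flask looks. Adjust to OD 0.3 and compare with phenazine and nucleobase standards. Then choose a phase that gives repeatable patterns, stagger the inoculations to reach it on Tuesdays, and record triplicates on three separate days.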